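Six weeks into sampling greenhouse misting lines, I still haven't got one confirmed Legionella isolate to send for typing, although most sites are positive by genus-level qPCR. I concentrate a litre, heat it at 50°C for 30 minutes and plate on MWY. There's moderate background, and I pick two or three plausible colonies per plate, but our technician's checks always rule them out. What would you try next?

I'd split the next concentrate into untreated, acid-treated (pH 2.2, five minutes) and heated portions, and plate each neat and at 1:10 on MWY and BCYE. Your signal may well be non-pneumophila species, which heat and selective agar can suppress. Incubate humidified at 36°C, with duplicates at 30°C, for 10 to 14 days, and pick more colonies, favouring late, ground-glass ones under a stereomicroscope.

Ask your technician today what rules them out. If it's latex or pneumophila PCR, you could be discarding real Legionella, so use cysteine dependence and your genus qPCR on the colonies. Run the qPCR even on typical colonies that grow weakly without cysteine, since occasional pneumophila do that and can fail latex too.

If that fails, sequence the water's amplicons, since the signal may come from uncultured species or cross-reaction, and try amoebal co-culture on the strongest sites, including nozzle swabs.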